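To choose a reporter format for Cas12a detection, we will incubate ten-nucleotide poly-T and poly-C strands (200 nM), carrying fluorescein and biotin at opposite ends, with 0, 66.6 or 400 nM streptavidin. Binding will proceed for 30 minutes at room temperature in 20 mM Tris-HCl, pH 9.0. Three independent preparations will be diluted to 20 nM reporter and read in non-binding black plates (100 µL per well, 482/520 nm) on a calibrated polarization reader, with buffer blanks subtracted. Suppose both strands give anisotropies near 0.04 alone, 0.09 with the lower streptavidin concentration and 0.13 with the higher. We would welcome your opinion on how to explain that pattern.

Anisotropy measures how much polarization survives fluorescein's roughly four-nanosecond lifetime. It rises when rotation slows and falls when excitation hops between neighbouring fluoresceins. Because it is an intensity ratio, brightness would matter mainly near background or detector saturation. Here every well contains 20 nM reporter, ordinarily ample signal, and blanks are subtracted, so brightness is not a credible explanation for these differences.

The value of 0.04 fits a small, rapidly tumbling strand, and the increases reflect binding to the much larger streptavidin. Assuming concentrations refer to tetramers, 66.6 nM supplies about 266 nM sites for 200 nM reporter, placing about three strands on each protein. Their fluoresceins can be close enough to exchange energy and depolarize the emission, and any strands left unbound would also lower the average, giving 0.09. At 400 nM, binding should be essentially complete and most occupied tetramers carry one strand, giving 0.13. The flexible tether keeps even this value modest.

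Both sequences behave alike, and excess streptavidin is the better format, offering a window of about 0.09 rather than 0.05 for detecting cleavage.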